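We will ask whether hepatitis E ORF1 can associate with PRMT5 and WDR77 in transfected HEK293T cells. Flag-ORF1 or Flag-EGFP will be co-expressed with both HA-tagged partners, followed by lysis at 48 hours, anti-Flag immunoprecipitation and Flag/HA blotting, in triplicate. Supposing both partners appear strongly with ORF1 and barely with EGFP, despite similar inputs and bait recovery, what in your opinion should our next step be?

Co-immunoprecipitation recovers proteins that stay associated with a bait, directly or through other molecules. Flag-EGFP shares the tag, beads and abundant HA-tagged partners, so with similar inputs and bait recovery, strong enrichment points to ORF1 itself. Overexpression could favour an association that is scarce at natural levels, but your question is whether these proteins can associate in transfected cells, and that possibility leaves the answer intact.

You could therefore conclude that ORF1 associates with PRMT5 and WDR77 in this system. I would next ask whether they matter functionally, by depleting each and measuring the activity of a non-infectious hepatitis E reporter replicon, with viability alongside.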